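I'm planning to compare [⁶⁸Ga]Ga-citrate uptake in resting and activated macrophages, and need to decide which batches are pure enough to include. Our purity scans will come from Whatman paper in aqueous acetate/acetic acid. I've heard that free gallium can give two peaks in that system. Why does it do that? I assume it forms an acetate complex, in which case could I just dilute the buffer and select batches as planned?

Free gallium can indeed give two peaks there, one close to the origin and one that accompanies the citrate. The latter raises apparent purity, so you could admit batches that ought to be excluded from your uptake comparison.

An acetate complex is a plausible explanation, but the paper grade or spotting conditions could also be responsible. I therefore wouldn't rely on dilution. Labs also differ in what they observe, and the way to find out is the same whatever the cause.

Leave your buffer, paper and spotting as they are, and chromatograph generator eluate and product separately. If the eluate is absent from the product's part of the strip, select batches on paper as you intended.

Otherwise, go over to iTLC-SG, using 0.58 mL acetic acid and 1.36 g sodium acetate in 100 mL water. Redo both controls, expecting free gallium at about Rf 0.1 and citrate at about 0.9. Then express each batch's counts above the midpoint as a percentage of its strip total, and give the macrophages only batches that meet your limit.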